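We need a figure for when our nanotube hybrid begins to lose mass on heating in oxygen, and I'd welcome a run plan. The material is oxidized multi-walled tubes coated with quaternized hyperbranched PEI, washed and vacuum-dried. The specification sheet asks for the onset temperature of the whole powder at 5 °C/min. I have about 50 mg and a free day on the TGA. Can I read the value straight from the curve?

Yes. These hybrids cause difficulty when their early loss is converted into polymer content. Below 400 °C in oxygen they lose far more than the bare tubes' loss and a nitrogen-based loading explain, probably because some tube carbon burns with the coating.

Your sheet asks when the whole powder starts losing mass. Total mass change is what TGA measures, and the answer stands whichever component is leaving, so you have nothing to apportion.

1. Load a few milligrams of the dried hybrid, keeping it from picking up moisture beforehand.
2. Heat it in oxygen at 5 °C/min, continuing well past the first decomposition step.
3. Read the onset by a stated convention, such as the intersection of the initial baseline with the tangent at the steepest part of that step.
4. Repeat with fresh portions to find the scatter.

No bare-tube subtraction or nitrogen analysis is needed. Write the mean onset on the specification sheet, together with the gas, heating rate and onset convention.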